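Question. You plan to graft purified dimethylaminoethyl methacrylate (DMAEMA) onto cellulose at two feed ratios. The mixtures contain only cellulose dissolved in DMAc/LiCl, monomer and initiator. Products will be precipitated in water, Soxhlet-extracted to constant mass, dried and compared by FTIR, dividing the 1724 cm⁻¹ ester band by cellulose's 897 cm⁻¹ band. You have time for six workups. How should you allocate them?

Model answer. Unequal sample loading is the obvious concern, but dividing two bands from one spectrum cancels it.

More fundamentally, everything retained is being credited to one product, which inflates the answer whenever something else survives cleanup and gives the same signal. Pelleted Gag protein can likewise suggest virus-like particles where none formed, probably because Gag on membrane fragments also sediments.

With a divinyl crosslinker, this reaction would suffer badly. Insoluble microgel can supply most of the ester signal unless it is removed by fivefold dilution with DMAc/LiCl, centrifugation and filtration before water is added. These mixtures, however, contain no crosslinker. Their ungrafted polymer consists of soluble chains, which is what exhaustive extraction removes.

No workups need be spent on separated fractions. Run three independent reactions per feed, in interleaved order, precipitate and extract each as planned, and report each feed's mean band ratio and standard deviation.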